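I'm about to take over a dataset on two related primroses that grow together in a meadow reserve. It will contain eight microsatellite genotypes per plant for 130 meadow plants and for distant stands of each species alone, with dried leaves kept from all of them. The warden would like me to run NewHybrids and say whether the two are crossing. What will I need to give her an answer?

My first impulse is to count plants with no pure-species probability above 0.5. But what would that count be if nothing were crossing? Small marker panels can turn pure individuals into apparent hybrids in animals, which is reason enough to test this one in plants.

So I need genotypes whose ancestry I know. I'll build them from the distant stands with hybriddetective, covering both parents, F1, F2 and backcrosses, and give them the same treatment as the meadow data. That shows me how often pure plants get flagged and how often crosses get found. If lots of crosses go unnoticed, I can't tell her the species stay apart.

I'll also swap subsets of plants in and out, to see whether the meadow result holds.

I can say yes if mistakes on pure plants are rare, the crosses show up, and the meadow sits far above the mistake rate throughout. Anything less, and I'll try tightening the threshold, tell her the hybrids are putative, and submit leaves from the suspects and both pure stands for thousands of SNPs.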